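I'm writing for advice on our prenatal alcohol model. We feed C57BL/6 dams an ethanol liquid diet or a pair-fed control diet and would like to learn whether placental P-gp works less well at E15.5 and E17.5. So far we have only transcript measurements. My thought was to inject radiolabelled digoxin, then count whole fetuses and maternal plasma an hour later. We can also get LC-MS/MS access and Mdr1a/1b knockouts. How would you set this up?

The most valuable change is to replace digoxin with paclitaxel. Mice have two syncytiotrophoblast layers, with P-gp at their interface and gap junctions running across it. Digoxin permeates membranes poorly and is narrow enough that it probably uses the junctions, so its fetal level barely depends on the pump. Paclitaxel enters membranes readily and appears too broad for the pores.

First, use your knockouts to establish the signal at each age. The junction mechanism is unproven and the comparative evidence is small, so this check is worthwhile. Divide the knockout fetal-to-maternal plasma ratio by the wild-type one to get R. If ethanol leaves a fraction a of activity, expect a fold change of R/[1 + a(R − 1)]. For planning, a 50% loss means a rise of about half at E15.5 and three quarters at E17.5. Favour the later day if animals are scarce.

Second, use infusions throughout. Try 3 µg/h under the skin for 48 hours and make sure concentrations have stopped climbing. A sample taken an hour after injection mainly reports transfer speed.

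Third, collect fetal plasma, because whole-fetus counts are also shaped by P-gp in the fetus's own tissues. Concentrations will be very low, so develop the LC-MS/MS assay down to 0.2 ng/mL.

Fourth, determine the unbound fraction, fu, by equilibrium dialysis for dams and fetuses in every group. Report the total ratio multiplied by fu(fetal)/fu(maternal). Fetal albumin roughly triples across your two ages, and ethanol could affect binding too. Compare diets within each age.

Finally, put some knockouts on each diet and measure MDR1A and MDR1B protein in the wild-type labyrinth. An ethanol effect that persists in knockouts points to something besides P-gp. Expect their unbound ratios to stay below one, possibly because of other transporters.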